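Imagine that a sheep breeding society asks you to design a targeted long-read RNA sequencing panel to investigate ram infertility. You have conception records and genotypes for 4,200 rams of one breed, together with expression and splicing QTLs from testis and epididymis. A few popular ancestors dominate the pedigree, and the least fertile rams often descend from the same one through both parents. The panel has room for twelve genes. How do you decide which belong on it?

Give recessive GWAS statistics to S-PrediXcan and colocalization wherever they fit better, and build your panel from the result. That pedigree hints that two copies are needed for harm. For a fully recessive allele at frequency q, an additive test keeps roughly 2q/(1+q) of the chi-square, just a third at 20%. A gene lost there never gets sequenced.

So fit your relationship-matrix mixed model with genotypes coded 0/1/2, 1/0/0 and 0/0/1. At each variant, take the more significant of the last two, flipping the 1/0/0 sign so that effects describe the alternate allele. Compare with the additive scan, and pass the statistics along without filtering on significance.

You may object that the prediction weights were trained on dosage. But each copy can alter splicing while fertility fails only with two, so weights and statistics still point to one haplotype.

Test genes and intron clusters with separate Bonferroni corrections. Choosing between codings inflates significance, and calibration is unestablished, so inspect regions away from peaks and demand PP.H4 above 0.8 for a place on the panel.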